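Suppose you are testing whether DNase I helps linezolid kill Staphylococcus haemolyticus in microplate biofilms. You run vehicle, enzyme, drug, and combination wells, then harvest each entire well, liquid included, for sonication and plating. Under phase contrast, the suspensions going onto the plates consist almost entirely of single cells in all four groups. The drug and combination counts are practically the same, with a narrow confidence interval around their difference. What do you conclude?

Start with what went onto the agar. An enzyme can hide killing when it breaks up clumps that stay intact in the comparison group, because its survivors then produce more colonies per cell. Here, every group was plated as single cells, so a colony means the same thing throughout. You need no correction and no further dispersal step. Compare the mean log10 counts as you normally would, give the difference with its confidence interval, and conclude that DNase produced no detectable extra killing under these conditions.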